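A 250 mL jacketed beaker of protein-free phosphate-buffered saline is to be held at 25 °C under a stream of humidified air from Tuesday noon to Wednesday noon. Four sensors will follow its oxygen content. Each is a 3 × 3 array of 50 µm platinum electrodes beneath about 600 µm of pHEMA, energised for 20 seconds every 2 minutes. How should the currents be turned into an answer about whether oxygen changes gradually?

The telling detail is the 2-minute spacing, which subjects platinum under thick pHEMA to 720 pulses a day.

Write the background-corrected current as I = −S × C, where S is sensitivity and C is oxygen concentration. The minus sign denotes reduction, so a growing signal slopes downward. Dividing by the starting value gives

I(t)/I(0) = [S(t)/S(0)] × [C(t)/C(0)].

The current ratio therefore equals the oxygen ratio only while S holds still. On this schedule in air-saturated buffer, S grows by roughly two thirds in a day. Constant oxygen then yields a ratio near 1.7. Averaging four sensors cannot remove a rise that they share.

The way to bring S(t)/S(0) near 1 is to pulse less often. Hourly readings reduce drift about twentyfold, leaving a few percent.

Accordingly, soak the arrays in the saline for at least a day. Obtain each I by applying −0.5 V against Ag/AgCl for 20 seconds and averaging the final 5. Readings in separately air-saturated saline before and after fix C, and so give the net change in S. From Tuesday noon, pulse once an hour and plot I(t)/I(0).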